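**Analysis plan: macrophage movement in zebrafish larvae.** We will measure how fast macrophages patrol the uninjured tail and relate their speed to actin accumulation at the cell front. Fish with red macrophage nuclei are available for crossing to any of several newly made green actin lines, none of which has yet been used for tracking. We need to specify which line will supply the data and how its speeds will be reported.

We will try a LifeAct-GFP line first and compare it with reporter-free siblings before reporting any speed. Image quality cannot settle the choice, because in Drosophila pupal fat body GMA-GFP and Utrophin-GFP can alter speed despite labelling well. LifeAct-GFP can label those fly cells without a detectable effect, but it perturbs actin in some systems. For our macrophages, bias is a risk with every candidate.

Before imaging, we will set the largest acceptable bias at 10% of the reporter-free mean, since smaller differences would not alter our conclusions. We will track red nuclei in both groups at the same age, tail region and frame interval. Each larva will contribute one mean speed, and we will calculate a 95% confidence interval for the difference between groups.

An interval too wide to judge will require more larvae. A clear shift will lead us to retest with lower expression or another reporter, or to take speeds from reporter-free fish. We will analyse actin and speed together only if the whole interval falls within our limit.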